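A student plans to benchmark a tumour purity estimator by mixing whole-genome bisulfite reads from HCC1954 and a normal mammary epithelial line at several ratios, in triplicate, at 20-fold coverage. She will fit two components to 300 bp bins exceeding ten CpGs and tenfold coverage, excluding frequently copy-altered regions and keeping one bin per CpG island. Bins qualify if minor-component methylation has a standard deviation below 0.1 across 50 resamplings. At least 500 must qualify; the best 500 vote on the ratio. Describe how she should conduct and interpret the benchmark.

Your student should first define what counts as the true ratio. Mixing reads sets a DNA fraction, whereas purity often means a cell fraction. HCC1954 is highly aneuploid, and if it carries roughly four genome copies against the normal line's two, 50% tumour reads corresponds to about 33% tumour cells. That doesn't harm a benchmark scored against read fractions. Local copy changes can also shift individual votes, but dispersed bins should tolerate a minority of these. She can check by plotting votes against the pure lines' coverage ratio, since a generic mask will miss some changes.

The model also finds a minor and a major component without knowing which is tumour. Mixtures with 30% and 70% tumour should both return a minor fraction near 0.3. Converting that into purity requires a separate labelling rule, such as tumour-associated island hypermethylation, fixed without consulting the known ratio.

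Finally, information runs short at the extremes. A bin contains roughly 60 reads if they are 100 bp long, so a 30% component supplies about 18, but a 5% component only three. The stability filter should reject many such bins, although stable allele-specific methylation or variation within a line can pass it. Those bins are unlikely to outvote real differences in balanced mixtures, but could matter in nearly pure samples.

I would have her run the plan from 0% to 100% tumour reads, with finer steps near the ends, sampling without replacement and keeping all thresholds fixed. For each run she should report the qualifying bin count, vote distribution, error against the minor read fraction and whether the tumour was correctly labelled. Expect good tracking at intermediate ratios and bias or no estimate near the extremes. Fewer than 500 bins means indeterminate, and should never be read as pure. Success would establish a working range for two-line DNA mixtures at this depth, with accuracy in heterogeneous specimens still to be tested.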